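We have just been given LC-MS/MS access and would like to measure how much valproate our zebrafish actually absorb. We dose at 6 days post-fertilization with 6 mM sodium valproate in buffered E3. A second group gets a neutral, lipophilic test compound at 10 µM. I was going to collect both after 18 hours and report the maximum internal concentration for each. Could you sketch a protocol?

The most important change is to sample early as well, because 18 hours may be well past the maximum. A steady bath produces a simple rise to a plateau only when uptake and elimination constants hold still, and your animals have active livers and kidneys.

For valproate, anticipate about 1% of the bath within minutes, 2–3% at an hour, and about 1% again by morning. Your lipophilic compound may reach a far larger fraction and decline less. These expectations rest on thin evidence, with mixed results between labs, so pilot both compounds at your doses.

First, harvest at 5 and 30 minutes and at 1, 3, 8 and 18 hours. The middle times help locate the peak, which is not known. Use no fewer than six larvae per pool, and run the series on three days.

Second, give every pool the same 15-second wash in 1% bovine serum albumin. Process a briefly dipped group too, since adhering bath amounting to 1% of body volume could rival the valproate inside.

Third, prepare standards in larval homogenate. Cover tissue levels of 6–600 µM for valproate, and go beyond 10 µM for the other compound. Multiply tissue concentration by pooled mass and divide by extract volume to find what the instrument will see. Keep the low standards for the overnight samples.

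Fourth, calculate µM as ng/g divided by molecular weight, taking density as 1 g/mL. Report the highest observed level with its time, and fit a plateau only if you see one.

Finally, investigate any fall by measuring the remaining bath drug and pH, searching for metabolites and scoring health. Overnight valproate can reduce movement, so do not assume metabolism is responsible. Record any drug effects at the harvest times, as they may outlast the peak, and remember that these measurements do not give brain concentrations.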